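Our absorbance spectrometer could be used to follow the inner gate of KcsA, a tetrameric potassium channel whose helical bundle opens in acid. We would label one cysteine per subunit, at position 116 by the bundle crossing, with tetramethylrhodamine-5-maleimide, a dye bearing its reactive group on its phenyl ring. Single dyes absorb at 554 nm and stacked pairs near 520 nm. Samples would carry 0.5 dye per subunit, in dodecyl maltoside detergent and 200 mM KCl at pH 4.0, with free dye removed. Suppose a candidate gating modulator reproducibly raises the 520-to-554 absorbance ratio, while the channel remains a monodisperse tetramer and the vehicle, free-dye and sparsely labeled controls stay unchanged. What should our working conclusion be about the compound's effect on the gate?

A higher ratio means more stacked dye, but does more stacking mean a narrower gate? First I should ask whether the signal comes from within channels. At 0.5 dye per subunit, random labeling gives eleven of every sixteen tetramers at least two dyes. One partner within 25 Å corresponds to roughly 25 mM, thousands of times a typical micromolar protein concentration. Together with monodispersity, that dismisses stacking between channels.

Could the compound absorb at 520 nm or alter the dye directly? Either effect should also appear with free dye or sparse labeling, and those controls are unchanged. A rearrangement of the labeled helices is the likelier cause.

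Which spacing favours stacking, then? The dye planes sit about 3.5 Å apart, but their attachment points need not be close. Rhodamines preferentially stack with their bulky phenyl rings pointing away from each other. Here each phenyl carries the maleimide, forming a fairly rigid arm that puts the cysteine roughly 10 Å from the chromophore. Two opposed arms therefore need anchors around 20 Å apart, give or take five. Anchors much closer than that can hinder stacking.

How does that compare with KcsA? Near the closed bundle crossing, neighbouring sites are roughly 10 Å apart and diagonal ones about 14 Å, mostly too close. Opening spreads the diagonal to around 25 to 30 Å, putting neighbours at 18 to 21 Å, which suits the dimer. Is there room for further opening at pH 4.0? Acid already favours it, but the gate samples several widths, so a compound could still shift it toward fuller opening. That would not establish conduction, since the selectivity filter can inactivate separately.

My working conclusion is that the compound favours a more open inner gate. I hold this with moderate confidence because the distances are approximate. To guard against reading the direction backwards, compare the same labeled preparation without compound at pH 7 and pH 4, where I expect acid to raise the ratio.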